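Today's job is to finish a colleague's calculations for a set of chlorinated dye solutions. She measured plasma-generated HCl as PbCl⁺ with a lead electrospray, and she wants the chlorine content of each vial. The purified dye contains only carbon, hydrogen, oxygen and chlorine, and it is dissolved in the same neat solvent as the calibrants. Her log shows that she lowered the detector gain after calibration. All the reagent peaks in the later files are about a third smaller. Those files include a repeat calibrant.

My first thought is to rescale by the reagent peaks, so I should ask whether they and PbCl⁺ have lost signal for the same reason.

They can part company when something like phosphate accompanies the analyte. Lead is then redistributed into PbH₂PO₄⁺, which seems able to keep making PbCl⁺, and counting only the original reagents exaggerates the suppression. These vials offer no source of phosphoric or sulfuric acid, and their solvent matches the calibrants. What changed was the gain. That acts after all the ion chemistry is over, so it should scale reagent and product peaks alike. Simple rescaling is appropriate.

For each later file, I will calculate f as its total reagent intensity divided by the total during calibration. I will divide PbCl⁺ by f, subtract a blank treated the same way, and apply her calibration line. With f near two thirds, that means multiplying the signals by about 1.5. The repeat calibrant will serve as my normal quality check before I send her the chlorine values.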